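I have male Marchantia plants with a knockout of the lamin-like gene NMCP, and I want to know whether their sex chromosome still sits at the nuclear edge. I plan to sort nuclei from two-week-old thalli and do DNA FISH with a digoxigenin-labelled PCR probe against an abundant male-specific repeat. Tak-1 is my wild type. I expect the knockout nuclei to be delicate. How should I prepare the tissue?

Start both genotypes at 0.1% formaldehyde (125 µL of 16% stock in 20 mL total) for 30 minutes under vacuum. Fixing harder to protect delicate nuclei can abolish the knockout's signal, even at an abundant repeat, while Tak-1 looks fine. Support for 0.1% is only qualitative, so pilot 0.3% and 1% alongside it in both genotypes. Choose one concentration that gives intact DAPI outlines and high, comparable fractions of nuclei with signal. Confirm that the Tak-1 locus stays compact and peripheral, then compare positions only between samples fixed alike.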